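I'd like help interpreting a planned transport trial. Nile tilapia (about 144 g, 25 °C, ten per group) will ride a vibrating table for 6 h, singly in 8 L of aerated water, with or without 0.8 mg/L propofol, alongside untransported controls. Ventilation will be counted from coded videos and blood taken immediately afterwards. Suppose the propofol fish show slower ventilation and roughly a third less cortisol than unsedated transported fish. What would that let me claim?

The two transported groups share vibration, confinement and aeration, so the question is what else accompanies propofol. One possibility is gill injury from six hours of exposure, which would not cancel between groups. However, damage severe enough to impair gas exchange or salt balance would tend to increase ventilation and cortisol, the opposite of the supposed result. At this low sedative dose in aerated water, injury is an unlikely explanation. The carrier also differs, but a standard 1% emulsion contributes only about 0.6 mL to 8 L, which is unlikely to lower either measure.

Sampling stress might not cancel either, because sedated fish struggle less when netted. Cortisol takes several minutes to rise substantially, though, so prompt bleeding of individually held fish should mainly capture the transport response. Capture would also have no bearing on ventilation filmed beforehand.

Finally, the drug could act directly on the readouts. Slower ventilation is partly an expected effect of sedation, so it is not independent proof of reduced stress. Cortisol would mislead if its synthesis were blocked, as with etomidate or metomidate, but propofol is a far weaker inhibitor and substantial blockade is unlikely here.

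The result would therefore support the claim that 0.8 mg/L propofol slows ventilation and attenuates the cortisol response in tilapia of this size, measured after six hours of simulated individual transport at 25 °C. The untransported controls would show how much of the response remains. Gill safety, later recovery and performance in crowded commercial tanks would need their own measurements.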